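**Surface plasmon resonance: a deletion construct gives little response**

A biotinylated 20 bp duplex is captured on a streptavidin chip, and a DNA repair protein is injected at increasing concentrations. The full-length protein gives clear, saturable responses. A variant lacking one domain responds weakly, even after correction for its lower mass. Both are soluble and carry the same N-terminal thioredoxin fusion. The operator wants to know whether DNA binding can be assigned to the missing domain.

**Possible cause:** It is customary to blame the deletion because the fusion partners match, but this assumes that thioredoxin affects both proteins equally. It may shield a surface that is dispensable in the complete protein and vital in the variant. Normal sensorgrams from the full-length fusion cannot exclude that.

**Remedy:**

1. Remove thioredoxin from both proteins and repurify them to clear protease, released tag and uncleaved material. Failing that, also make both as C-terminal fusions.
2. Capture 20, 40 and 60 bp duplexes of similar GC content on separate surfaces. Longer DNA allows additional contacts and may change which protein binds more tightly.
3. Inject concentration series of the old and new pairs in one running buffer, and fit the reference-subtracted equilibrium responses.
4. Divide the variant's KD by the full-length KD for each pair on each surface.

**Interpretation:** If that ratio changes beyond replicate error when the fusion is removed or moved, the tag influenced the comparison. Prefer the untagged measurement. Describe the domain as necessary only if binding is lost in every arrangement. If you cannot repeat the run, limit the claim to this fusion and duplex, and state that tag interference remains possible.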